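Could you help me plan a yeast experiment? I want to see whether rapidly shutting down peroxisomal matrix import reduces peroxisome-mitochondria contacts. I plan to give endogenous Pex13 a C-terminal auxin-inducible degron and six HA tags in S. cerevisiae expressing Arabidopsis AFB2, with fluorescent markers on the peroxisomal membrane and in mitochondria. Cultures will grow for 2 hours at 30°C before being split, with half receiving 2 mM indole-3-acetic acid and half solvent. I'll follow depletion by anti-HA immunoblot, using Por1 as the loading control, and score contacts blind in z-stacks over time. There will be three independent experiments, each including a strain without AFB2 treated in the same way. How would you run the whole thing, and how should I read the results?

If contacts fall after Pex13 disappears, the natural reading is that import sustains them. Sample both halves at 0, 30, 60, 120 and 240 minutes for blots and stacks, scoring the fraction of peroxisomes touching mitochondria, with experiments as replicates. A newly induced PTS1 reporter will show when import stops, since previously imported protein stays punctate.

Auxin at 2 mM can itself disturb metabolism and growth, but your strain without AFB2 gets the same dose and would reveal any resulting loss of contacts.

An auxin-induced drop confined to the AFB2 strain therefore supports contacts depending on Pex13-mediated import. Unchanged contacts despite blocked import argue against dependence over those hours.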